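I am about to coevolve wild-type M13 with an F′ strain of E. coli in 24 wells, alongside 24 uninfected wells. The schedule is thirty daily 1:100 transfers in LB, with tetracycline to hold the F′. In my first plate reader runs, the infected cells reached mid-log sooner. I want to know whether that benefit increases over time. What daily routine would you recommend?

Build a small supply of uninfected cells into every transfer. Without it, M13 may vanish from most wells within a few weeks, despite the early benefit. The likely reason is that phage copy number drops in established infections and some daughters inherit none. Tetracycline secures only the F′.

Each day, have an overnight culture of the uninfected ancestor ready, started from the freezer in your medium. Dilute it 1:100, then put 2 µl of that and 2 µl of yesterday's whole culture into 196 µl of medium. If the undiluted cultures are similarly dense, newcomers make up about 1% of cells. Otherwise, adjust the dilution. Treat your uninfected wells identically, because the addition brings in ancestral genes. It also allows more horizontal transmission, which matters when you interpret the benefit.

On every fifth day through day thirty, spot 2 µl of filtrate from all 48 wells on 0.7% agar seeded with ancestor, and run phage PCR on cultures that score negative. Reaching mid-log early proves nothing about infection, since a well can keep doing so after its phage has gone.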